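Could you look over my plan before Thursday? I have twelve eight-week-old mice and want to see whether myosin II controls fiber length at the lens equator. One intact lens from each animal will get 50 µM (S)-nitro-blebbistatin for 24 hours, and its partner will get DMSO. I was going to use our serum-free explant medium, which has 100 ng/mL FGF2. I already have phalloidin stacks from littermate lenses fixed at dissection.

The shapes in your final images will reflect both the drug and the growth factor, because FGF2 itself suppresses basal protrusions and tightens tip packing. That is apparent by 5–25 ng/mL, so your explant medium could distort the controls and hide a response.

Most importantly, cut FGF2 to **1 ng/mL**, which is 10 µL of a 1 µg/mL stock per 10 mL. Use M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B.

Also lower the nitro-blebbistatin to **40 µM**, since fibers look abnormal at 50 µM. Match DMSO between partners at no more than 0.2%.

After 24 hours at 37°C in 5% CO₂, fix in 10% neutral buffered formalin for three hours. Stain overnight at room temperature with phalloidin and Hoechst in PBS with 1% Triton X-100.

These doses rest on limited imaging, so run a pilot. Vehicle lenses should resemble your littermate stacks, with smooth hexagons near the fulcrum and lamellipodia farther back. Otherwise, try 0, 0.5, 1 and 5 ng/mL. Successful inhibition should shorten fibers and shift nuclei apically.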